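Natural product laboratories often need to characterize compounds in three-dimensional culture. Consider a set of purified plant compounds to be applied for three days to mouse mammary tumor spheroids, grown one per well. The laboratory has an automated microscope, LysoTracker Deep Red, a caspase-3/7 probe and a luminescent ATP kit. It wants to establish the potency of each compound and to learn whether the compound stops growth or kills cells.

Treat total Deep Red fluorescence as a measure of viable tissue, and expect it to fall with dose. The dye's reputation as a stress and senescence marker suggests a rising or bell-shaped curve, but in spheroids it accumulates in the living outer layers. Arrest may raise mean intensity slightly, yet arrested spheroids are smaller than controls, so their total drops. The decline can occur at doses severalfold below those that cause obvious death.

1. Keep spheroids under about 450 µm where possible, since larger ones develop apoptotic cores untreated. Measure pretreatment ATP in spare wells.
2. Add the compound dilutions and vehicle together with the caspase probe.
3. After treatment, add 20 nM Deep Red. Follow uptake and choose one reading time for all wells. Expect a plateau to begin at around eight hours.
4. Record total and mean fluorescence, caspase signal, area and roundness, calculated as perimeter²/(4π × area). Increasing area with an index climbing above one suggests disintegration.
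5. Normalize totals to vehicle. Fit one descending sigmoid if arrest and killing overlap. If they separate, fit a modest step for reduced growth and a larger one for killing. Each EC50 is the dose halfway between that phase's maximum and minimum signal.
6. Measure ATP in the imaged wells. The EC50 values should generally agree within twofold, although either readout can show a phase that the other misses.
7. Find the dose at which final ATP equals pretreatment ATP. Provisionally call effects below it cytostatic and those above it cytotoxic. Small, intact spheroids with preserved brightness and little caspase signal support arrest, whereas dimming with caspase activation supports killing.

The evidence covers few models and exposures of two to four days. Longer treatments, compounds that act on lysosomes and other LysoTracker variants may behave differently, so validate each new dye and model against ATP.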